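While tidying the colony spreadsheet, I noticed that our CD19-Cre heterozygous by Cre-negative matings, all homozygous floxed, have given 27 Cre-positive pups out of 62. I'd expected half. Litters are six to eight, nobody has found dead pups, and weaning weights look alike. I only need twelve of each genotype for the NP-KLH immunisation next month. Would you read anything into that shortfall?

No, that's ordinary sampling variation. You'd expect 31 of 62, with a standard deviation of about four, so 27 is only one standard deviation low. A split at least that uneven turns up nearly 40% of the time, and anything from about 24 to 38 would be unremarkable. Normal litter sizes and matching weaning weights also give no hint that you're losing pups.

With 27 Cre-positive and 35 Cre-negative mice, you have enough for twelve of each, provided they're still available and the right age next month. Aim for eight to twelve weeks at immunisation, balance the sexes, draw both genotypes from the same litters and keep them housed together. I'd set aside a spare or two per group, take a pre-immune bleed for the NP ELISAs, and go ahead.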